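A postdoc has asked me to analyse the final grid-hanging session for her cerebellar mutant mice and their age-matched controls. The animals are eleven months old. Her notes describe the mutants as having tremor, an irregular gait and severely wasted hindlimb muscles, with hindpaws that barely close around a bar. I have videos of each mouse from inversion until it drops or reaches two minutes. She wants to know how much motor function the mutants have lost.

I'll make latency to fall the primary measure, timing each mouse from the moment the grid is turned over. It directly reflects whether these animals can support their weight.

I did consider whether hindpaws leaving the wire might be a good sign. That possibility arises when mutants are uncoordinated but still strong. They can then clamp on and wait out the trial, while controls climb around and sometimes hang from their forelimbs, so fall times match and a count of releases penalises the healthy group. Her mutants have severe wasting and can hardly close their hindpaws. Clamping on isn't available to them, and a trailing leg can reasonably be taken at face value.

So I'll do the standard analysis. I'll get the filenames masked, record the times and note how many mice in each group reach two minutes, treating those trials as censored. Failed hindpaw holds and persistent dangling will be supporting signs of impairment. I'll describe any shortened hanging as a motor deficit consistent with weakness, without attributing it specifically to coordination.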